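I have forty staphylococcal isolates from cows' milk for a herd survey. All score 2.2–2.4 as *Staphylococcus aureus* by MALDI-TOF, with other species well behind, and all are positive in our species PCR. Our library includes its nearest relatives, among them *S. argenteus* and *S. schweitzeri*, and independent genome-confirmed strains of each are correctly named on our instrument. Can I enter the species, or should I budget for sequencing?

The usual practice is to accept a score of at least 2.0 with a supporting PCR, and its weakness is that a sister species missing from the library can pass as the familiar one. Close relatives share peaks and sometimes primer sites, so with a sparse library those results would justify only the genus.

Your library, however, contains the nearest relatives, and confirmed strains of each receive the right name. They competed for these matches and lost. Go ahead with routine identification.

1. Confirm that calibration and run controls passed.
2. Make sure that you used the same culture conditions, sample preparation and library version as for the confirmed strains.
3. Enter all forty as *S. aureus*, recording the scores and library version.

You do not need a sequencing budget for these isolates. Reserve that for future cultures that repeatedly give near ties or conflicting results.

Labs report mixed success in separating close species, so check that your confirmed strains still come out correctly whenever the library or preparation changes.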